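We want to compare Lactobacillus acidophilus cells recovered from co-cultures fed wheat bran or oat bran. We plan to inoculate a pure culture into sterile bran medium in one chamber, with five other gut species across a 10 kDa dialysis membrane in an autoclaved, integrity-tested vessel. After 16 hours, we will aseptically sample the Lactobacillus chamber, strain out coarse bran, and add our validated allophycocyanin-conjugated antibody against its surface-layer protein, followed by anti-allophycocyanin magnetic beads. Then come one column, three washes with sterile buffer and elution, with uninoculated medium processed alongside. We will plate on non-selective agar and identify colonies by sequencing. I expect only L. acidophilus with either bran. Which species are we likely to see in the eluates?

If everything works as you intend, every colony will be L. acidophilus. The obvious threat is that fine bran particles pass the strainer, lodge in the column and carry attached bacteria into the eluate regardless of antibody specificity. Wheat and oat could well differ in this respect. However, bran can only carry organisms present in the chamber you sample, so another species would first need a way in.

Your five other species are behind a 10 kDa membrane, whose pores are a few nanometres wide, roughly a hundredth the width of a bacterium. Small metabolites will cross, but cells cannot. They would need a tear or a failed seal, which your integrity test addresses. Raw bran carries spores, but your medium is sterile, the vessel is autoclaved and the inoculum is pure. The antibody, beads or column could introduce a contaminant, but your uninoculated medium goes through the same steps and should reveal that, as it would a failure to sterilise the bran.

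Could the plates look pure when the eluate was not? Strict anaerobes might die during sorting and go unseen even on non-selective agar, but they would still have had to cross the membrane. You could also get pure plates from nonspecific retention on the column, so the result will not demonstrate the antibody's selectivity. Your expectation does not depend on that, though, because the population is already a single species before you add the antibody.

You are therefore likely to see only L. acidophilus in the eluates from both wheat and oat bran, with no growth from the uninoculated medium. Colony numbers may differ between the brans, but the species should not. Go ahead as planned.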